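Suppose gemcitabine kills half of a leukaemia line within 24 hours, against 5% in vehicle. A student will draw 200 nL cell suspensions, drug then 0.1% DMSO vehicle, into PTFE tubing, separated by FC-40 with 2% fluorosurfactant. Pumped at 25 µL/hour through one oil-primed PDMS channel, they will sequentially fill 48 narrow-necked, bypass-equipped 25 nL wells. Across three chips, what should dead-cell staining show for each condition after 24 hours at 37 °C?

I picture a cell drawn into the tubing in its own plug of medium. At 25 µL/hour, a 200 nL plug passes in about 30 seconds, and all 48 wells need only 1.2 µL, so loading takes minutes even with spacers. The cell may settle a little, changing counts per well, but gentle flow and brief cooling should not injure it. Each plug fills about eight wells.

Could a vehicle cell pick up gemcitabine from the plug ahead? The fluorinated oil wets the PTFE and primed channel, keeping the aqueous phase off the walls, and surfactant resists merging as plugs bypass filled wells. Gemcitabine is very hydrophilic, so it has little tendency to enter FC-40 or PDMS. Blurring the result would take a meaningful fraction of the active dose, which is plausible after a visible merger but unlikely from traces. The treated cell likewise keeps its drug.

Then the cell waits for a day. At roughly a million cells per millilitre, it shares its well with about 25 others, an ordinary culture density, and oxygen passes easily through oil and PDMS. Water passes through PDMS too. Losing roughly a quarter of the volume would cause real osmotic stress, and a dry warm chamber could do that or worse. In a CO2 incubator, with the chip pre-equilibrated and kept in a covered dish with water, the loss should be much smaller. The cell should therefore keep cycling and enter S phase, where gemcitabine acts.

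I expect about 50% dead cells with gemcitabine and about 5%, perhaps slightly more, with vehicle on all three chips. Individual wells will scatter because they hold few cells. I would keep the chips humidified, include the dead-cell dye at loading, and exclude any visibly merged or shrunken droplets.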